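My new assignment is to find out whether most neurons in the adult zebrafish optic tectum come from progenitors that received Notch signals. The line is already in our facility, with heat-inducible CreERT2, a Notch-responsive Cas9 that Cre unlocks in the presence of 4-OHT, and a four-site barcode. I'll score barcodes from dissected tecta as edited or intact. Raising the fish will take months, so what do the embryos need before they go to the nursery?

Most people would shock once, then add two more shocks at long intervals for insurance. With this line, though, one leaves around four-fifths of mappable brain barcodes intact, and three look much the same on a gel. I could wait months and then mistake weak induction for a lack of Notch history. An early shock with closely spaced pulses afterwards gets most of them edited.

I'll therefore start at 8 hours post-fertilization with 35 minutes at 37°C, followed by overnight 10 µM 4-OHT at 28.5°C. At 24 hours, each barcode carrier gets a PCR tube and 100 µl of that drug concentration in embryo medium. The program is 16 rounds of 37°C for 25 minutes and 28.5°C for 45, with a drug change after round four. Afterwards they spend four hours in dishes of 10 µM 4-OHT at 28.5°C.

I can accept the larger deletions, even with roughly a fifth of recovered barcodes too short to map, because I'm not resolving clones. Fully cycled larvae expressing the Cas9 marker are the ones I'll send to the nursery.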